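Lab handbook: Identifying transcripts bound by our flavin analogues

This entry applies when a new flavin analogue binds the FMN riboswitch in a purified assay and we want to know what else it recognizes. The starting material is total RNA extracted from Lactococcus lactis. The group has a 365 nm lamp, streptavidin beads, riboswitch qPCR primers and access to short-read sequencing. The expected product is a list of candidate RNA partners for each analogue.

Reads arise when light bonds a diazirine probe to nearby RNA and an affinity tag carries that RNA onto beads. A tag arm present during illumination can apparently recruit unrelated RNAs, drowning out the riboswitch.

1. Equip the analogue with only a diazirine and a small alkyne, because built-in desthiobiotin can add background even when competition works.
2. Process a flavin-free diazirine-alkyne in parallel to reveal capture unrelated to the ligand.
3. Incubate 5–10 µg of refolded RNA with probe for 30 minutes, illuminate for 15 minutes and precipitate to remove unreacted probe.
4. Click on desthiobiotin azide now, when it can no longer direct crosslinking, and reprecipitate. Accept losing about half.
5. Denature, capture, and wash with SDS, low salt and high salt to shed noncovalent passengers.
6. Choose a dose within 10–100 µM by the qPCR recovery ratio of riboswitch to two unrelated RNAs, because yield alone rewards stickiness.
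7. Sequence triplicates against the flavin-free control and verify hits by competition, since enrichment will be modest.

Evidence comes from one ligand–riboswitch pair, so repeat step 6 for every analogue.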